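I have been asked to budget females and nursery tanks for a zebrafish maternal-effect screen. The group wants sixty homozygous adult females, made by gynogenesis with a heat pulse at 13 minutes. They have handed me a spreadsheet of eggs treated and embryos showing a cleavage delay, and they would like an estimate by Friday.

I cannot count those delayed embryos as future adults. Around two thirds may be abnormal or dead within a day, and splitting them by which cleavage stalled will not identify the survivors.

Those losses depend on the stage heated, so I need to settle timing first. Thirteen minutes catches converging pronuclei, while the other standard, 22, catches early mitosis. Embryos cope best in the two minutes or so separating fusion from prophase, around 18 minutes at 28 °C.

I will request a pilot. We will locate the end of fusion with DNA and tubulin stains, then give siblings from several clutches 42 °C for two minutes, stepping the start by two minutes around that stage and including both standards. We will verify diploidy and loss of the paternal marker.

My egg requirement is sixty divided by the product of successive fractions: stalling cleanly, normal at one day, inflating a bladder, reaching adulthood, and being female.

I should not promise savings, because gains per egg and in adult survival are unestablished. Friday's figure will be provisional and allow for losing three quarters or more of the larvae.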